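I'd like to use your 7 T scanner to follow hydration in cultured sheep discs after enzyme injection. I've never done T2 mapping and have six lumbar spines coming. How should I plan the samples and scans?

I'd use one spine as a pilot, then scan discs from the other five fresh, before culture or injection, and on days 1, 3 and 7. Expect about five discs per spine, and assign enzyme, vehicle, uninjected and day 0 discs within each, rotating levels.

- Keep the endplates on to limit swelling, and scan each disc in a sealed sterile container of medium, without bubbles or metal.
- Use the smallest volume coil that fits and a holder that fixes orientation, since annulus T2 depends on fibre angle to the field.
- Start with a midsagittal multi-echo spin echo sequence, with TR at least 3 seconds, 16 to 32 echoes about 7 ms apart, 0.25 mm pixels and a 1 mm slice. Allow 30 minutes per disc including setup, or about 2.5 hours per spine.
- Keep temperature and time since unloading constant, as both shift T2, and include an agarose reference tube.
- Fit nucleus, inner and outer annulus separately, dropping the first echo and any near the noise floor.

In the pilot, reposition and rescan a disc to learn how small a change you can detect. T2 reflects matrix structure as well as water, so finish with regional wet and dry weights and GAG, sampling the day 0 discs straight after their first scan. Control outer annulus may swell in culture, making treated tissue look dehydrated while still near its fresh water content. This doesn't happen in every setup, so compare fresh and vehicle discs in your pilot.

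Book time and confirm the facility's animal tissue rules before the spines arrive. If slots are scarce, keep all the discs and scan only at baseline and endpoint.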